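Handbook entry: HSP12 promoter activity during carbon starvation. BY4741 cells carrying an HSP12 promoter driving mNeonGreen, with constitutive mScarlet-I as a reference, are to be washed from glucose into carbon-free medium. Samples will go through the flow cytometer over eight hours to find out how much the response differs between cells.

1. Rebuild the reporter with mScarlet-I and remove the red reference. This shift makes even constitutive mNeonGreen dim and uneven while mScarlet-I holds up, so green/red can suggest promoter differences that do not exist.
2. Revalidate with a known stimulus, such as heat shock, because a new fluorophore can alter performance.
3. Gate single cells and record forward-scatter height (FSC-H), because size tracks constitutive expression.
4. Report each cell's red fluorescence height divided by FSC-H. This readout is in practical use, though its accuracy has not been compared with the ratio's, and we use it because it bypasses green entirely.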